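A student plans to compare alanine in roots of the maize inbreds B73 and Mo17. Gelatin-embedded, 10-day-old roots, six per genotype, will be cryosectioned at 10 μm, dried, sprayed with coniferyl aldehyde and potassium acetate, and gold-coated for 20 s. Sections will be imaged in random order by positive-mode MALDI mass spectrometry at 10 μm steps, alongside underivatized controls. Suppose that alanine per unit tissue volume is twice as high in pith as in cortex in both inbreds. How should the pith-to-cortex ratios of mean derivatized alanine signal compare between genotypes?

I start from the fact that each ratio is taken within one section. Differences in section thickness, spray dose, gold thickness and instrument sensitivity should largely divide out, as should any overall difference in alanine between the inbreds, provided the response is roughly linear.

What would not divide out is a difference in response between pith and cortex. Their salts, sugars and competing amines can affect derivatization and ionization, so a true twofold ratio need not read as two. For the genotype comparison, though, that regional bias must itself differ between B73 and Mo17. A substantial false difference would need one inbred's pith to respond, relative to its own cortex, some tens of percent differently from the other's. These are the same tissues of one species at the same age, and the added reagent and potassium should reduce differences in reaction conditions and salt content. I would expect most of the bias to be shared.

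I also wonder about anatomy, since cell size and cortical air spaces may differ, and drying leaves cell contents concentrated near walls. At 10 μm, that will make individual pixels patchy. But the premise is stated per unit tissue volume, and a mean over a whole region of a uniform section tracks that quantity. Anatomy would matter mainly if the student discarded dim pixels or counted air spaces inconsistently, so I would average whole regions at matched positions along the root.

I expect similar pith-to-cortex ratios in B73 and Mo17, with pith brighter in both and a ratio in the rough vicinity of two, even if absolute signals differ. Evenly applied isotope-labelled alanine would help if the student needs the exact concentration ratio, but I see no particular reason for this procedure to create a genotype difference.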